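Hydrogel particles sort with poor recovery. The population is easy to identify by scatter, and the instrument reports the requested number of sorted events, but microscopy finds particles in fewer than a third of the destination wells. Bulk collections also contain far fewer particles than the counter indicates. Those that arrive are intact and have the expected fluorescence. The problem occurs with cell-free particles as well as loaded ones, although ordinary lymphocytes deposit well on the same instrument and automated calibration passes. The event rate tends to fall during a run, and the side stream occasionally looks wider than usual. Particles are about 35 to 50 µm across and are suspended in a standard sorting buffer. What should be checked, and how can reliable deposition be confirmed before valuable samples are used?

The likeliest cause is a drop delay that suits calibration beads but not these particles. Large hydrogels can reach the breakoff at a different time, so the sorter charges the wrong drop and still counts a success. Sort 50 to 100 cell-free particles onto a slide at each of several delays, spanning about one drop either side of the calibrated value in quarter-drop steps. Count them under a microscope and use the best setting. Much better recovery with a two- or three-drop window also points to timing.

Next, check the nozzle, since the widening side stream suggests that particles are disturbing drop formation. Use at least 130 µm, or 150 to 200 µm for the largest particles if available, at the corresponding low pressure. Clean it, remove bubbles, pass the sample through a 70 µm strainer and run at roughly 100 to 300 events per second. Repeat the delay scan after any nozzle or pressure change.

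If slide counts are good but wells remain empty, suspect aim or sticking. Align the plate using the particles themselves, including the corner wells. Prefill wells with about 100 µL, precoat collection tubes with BSA or serum, and include 0.02 to 0.05% Pluronic F-68 in the buffers. Spin plates briefly and inspect the well edges, where transparent particles are easily missed.

The falling event rate is probably settling, which slows the run but does not explain missing sorted events. Use gentle agitation or resuspend every few minutes. If mixing does not restore the rate, look for a partial clog.

Before committing samples, deposit single fluorescent particles across a 96-well plate and count a bulk sort of 1,000. Aim for at least 80% recovery, repeat after a realistic run time, and confirm with expendable loaded particles. Recheck a slide each session. If recovery stays poor, enrich with a wider drop window and plate by dilution, or use a large-particle sorter.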